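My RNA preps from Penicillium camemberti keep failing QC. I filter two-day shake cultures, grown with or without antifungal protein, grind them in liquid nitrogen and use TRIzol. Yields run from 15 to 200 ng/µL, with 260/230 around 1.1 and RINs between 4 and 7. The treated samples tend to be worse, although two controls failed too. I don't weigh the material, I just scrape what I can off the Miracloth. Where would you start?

I'd start by weighing the mycelium and using less. Too much wet material overwhelms TRIzol, which could explain the variable yields, poor purity and degradation, including in the controls. These are the causes I'd work through, likeliest first.

1. The extraction is overloaded. Blot the mycelium quickly, freeze it, and weigh about 50 mg of frozen powder into a prechilled tube for each 1 mL of TRIzol. Leftover medium dilutes the reagent, so the blotting matters.
2. The material is warming up. Get it from flask to nitrogen within a minute, keep the mortar and spatula cold, and vortex the powder into TRIzol before it can thaw.
3. The mycelium is old, dying or barely growing. Two-day pellets can have starved centres, and prolonged treatment may degrade RNA before you harvest, which fits the worse treated samples. Some antifungal proteins added at inoculation also suppress growth in shaken flasks far below their microplate MIC, so compare total treated and control harvest weights. Try growing for about 24 hours, then treating for 1 to 2 hours at a sublethal dose, though this measures the acute response instead. If you need continuous exposure, lower the dose, and harvest earlier if biomass allows. If the treated harvest is tiny, choose that dose from twofold steps between MIC/16 and MIC/1,000 in your usual flasks.
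4. Salt, phenol or polysaccharide is carrying over. This explains the 260/230 more than the RIN. Spin the lysate at 12,000 g for 10 minutes before adding chloroform, leave some aqueous phase behind, and wash the pellet twice with 75% ethanol. A column cleanup also works well. The ratio is unreliable near 15 ng/µL, so don't reject those samples on that alone.

To tell these apart, grind one control and one treated culture, and extract 25, 50 and 150 mg from each. If the smaller portions pass, it was loading. If only the treated ones still fail, change the dose or exposure. If everything is degraded, try a younger culture and carry a known good RNA through the procedure to check for RNase.

Should TRIzol still give gummy pellets, switch to a plant RNA column kit or CTAB with lithium chloride precipitation. Aim for a RIN of at least 7 and a 260/230 above 1.8, and keep spare powder at -80 °C so a failed prep doesn't cost you another culture.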